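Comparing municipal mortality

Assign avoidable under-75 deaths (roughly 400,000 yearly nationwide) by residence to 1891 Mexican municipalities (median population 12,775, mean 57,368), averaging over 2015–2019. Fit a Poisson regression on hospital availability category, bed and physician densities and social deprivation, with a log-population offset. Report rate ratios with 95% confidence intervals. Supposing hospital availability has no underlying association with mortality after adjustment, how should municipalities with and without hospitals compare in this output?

Let's size the counts. We have about 210 deaths yearly in the average municipality and roughly 47 in one of median population. Poisson allows those counts to scatter by about 7% and 15%, and a city with 2,000 deaths by only 2%.

But true rates also differ through violence, diabetes and death registration, which our covariates capture only partly. If we take a rough residual spread of 20%, that contributes about twice the assumed variance at the median, eight times at the mean and eighty times in the city. Averaging five years reduces chance noise, which helps in tiny municipalities, but leaves persistent differences intact. We would need residual spread well below 10% for the intervals to hold, which is implausible here.

So we expect a rate ratio fairly near 1, but with an interval too narrow, plausibly by twofold or more. Even twofold makes a nominal 95% interval exclude 1 about a third of the time. Municipalities with and without hospitals could therefore easily appear significantly different, in either direction, despite no association. We should fit five-year totals with a person-years offset using a negative binomial model, with robust standard errors or state effects to address regional clustering.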